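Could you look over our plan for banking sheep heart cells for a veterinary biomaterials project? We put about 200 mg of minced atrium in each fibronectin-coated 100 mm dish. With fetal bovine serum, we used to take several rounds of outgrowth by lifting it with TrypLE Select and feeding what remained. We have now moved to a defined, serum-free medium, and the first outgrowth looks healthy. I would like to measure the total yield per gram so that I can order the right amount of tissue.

Make one addition to your routine: give the dishes fresh fibronectin after every round. A few minutes of TrypLE can leave the plastic hard for cells to grip, most likely because the coating comes off. Your serum used to provide replacement attachment proteins. Without it, later rounds may fall sharply even while cells are still leaving the tissue. Healthy first outgrowth cannot reassure you, since it grew before the dish met the enzyme.

Run each round as follows.

1. Aspirate the medium and rinse with calcium- and magnesium-free saline.
2. Apply 1× TrypLE Select at 37°C. Stop when the outgrowth detaches, by about seven or eight minutes.
3. Dilute, recover and count the cells. Wash out the leftover enzyme, keeping the fragments attached.
4. Add roughly 5 mL of fibronectin at 10 µg/mL in saline, covering both dish and tissue, and leave it for 30 minutes at 37°C. Do this however thoroughly you washed and however much matrix you think remains.
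5. Draw it off, add complete defined medium and put the dish back in the incubator.
6. Repeat near confluence, probably in about a week. Look from day two if you maintain 5% oxygen and 37°C throughout handling.

Between rounds, you should see cells spreading farther from each fragment. If they bunch around it and the plastic stays clear, investigate attachment before discarding the tissue. A time-lapse recording of cells venturing out and returning would support that diagnosis.

Hold off on the large order until you have done a pilot. This advice has a narrow basis in human atrial culture, the loss of coating has not been measured directly, and some serum-free setups seem to manage without recoating. Divide tissue from several sheep into equal masses. Refeed one portion as before, recoat another, and give the third 10 µg/mL fibronectin in its fresh medium in place of step 4. Compare viable cells per milligram and the second harvest divided by the first, and order on those figures. Until then, count only the first round from any dish that gets no new fibronectin.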